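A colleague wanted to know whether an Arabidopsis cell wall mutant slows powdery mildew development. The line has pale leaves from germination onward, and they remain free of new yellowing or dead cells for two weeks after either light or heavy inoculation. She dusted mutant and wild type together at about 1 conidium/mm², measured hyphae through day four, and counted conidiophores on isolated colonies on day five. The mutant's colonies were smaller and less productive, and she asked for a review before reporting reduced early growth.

Her assay suits her question, and she should go ahead with it.

Sparse inoculation with an early count can mislead when a mutant develops chlorosis or necrosis several days after infection. That response can be later and weaker when few spores land, so the fungus is scored while it still has living tissue to feed on. Such a mutant needs about 100 conidia/mm² and a count of conidiophores per mm² on day seven, alongside the sparse test.

This line develops no lesions even under heavy inoculation. Its pallor is present from germination, and infection does not change it. There is no delayed tissue death to wait for, and crowding the leaves would only merge the colonies she needs to measure.

She should divide each plant's conidiophore total by the number of colonies scored, average hyphal length in the same way, and compare genotypes with plants as replicates. If the difference holds in an independent inoculation, she can report that the mutation restricts early colony development.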